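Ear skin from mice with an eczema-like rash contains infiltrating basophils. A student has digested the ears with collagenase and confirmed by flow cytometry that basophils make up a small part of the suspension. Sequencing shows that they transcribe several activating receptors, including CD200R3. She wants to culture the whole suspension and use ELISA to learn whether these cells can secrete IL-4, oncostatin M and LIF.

The natural first attempt is overnight incubation with Ba13, an activating antibody against CD200R3. Consider, however, what produces the reading:

Concentration = background + (responding cells × release per cell − amount lost) / volume.

Release per cell requires an intact receptor that signals when bound, which RNA cannot establish. In digested mouse lung, 1 µg/mL Ba13 can leave this term near zero, whereas the anti-FcεRIα antibody MAR-1 elicits all three cytokines without priming. A flat reading could therefore reflect the antibody alone.

Time affects the remaining terms. Background accumulates, and in lung the LIF increase disappears by 24 hours.

It follows that she should plate one million cells per well, add 1 µg/mL MAR-1, and sample at 3 hours, with unstimulated and isotype wells alongside. Subtracting the isotype value estimates induced release, and a rise in IL-4 indicates activation.

Laboratories report mixed results, and skin may differ from lung, so she should test both antibodies side by side. Skin is also rich in FcεRIα-bearing mast cells, making basophil depletion or purification necessary to identify the source.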